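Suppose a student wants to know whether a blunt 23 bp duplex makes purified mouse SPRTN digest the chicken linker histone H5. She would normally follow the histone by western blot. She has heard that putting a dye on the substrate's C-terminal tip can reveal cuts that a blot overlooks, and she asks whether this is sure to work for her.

No. It works for H1, where short blunt duplexes make SPRTN release about 2 kDa, but it isn't proven superior, and H5 may be cut differently.

Cutting mass m from a protein of mass M leaves M − m. When m is small, that remainder might migrate with intact protein. A dye on the removed tip instead travels at m, far below both.

She should therefore digest C-terminally labelled H5, scan a Tris-Tricine gel with its front retained, and blot the same samples. Peptide accumulating above no-DNA and inactive-enzyme controls means activation. If only fluorescence shows it, she should switch.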